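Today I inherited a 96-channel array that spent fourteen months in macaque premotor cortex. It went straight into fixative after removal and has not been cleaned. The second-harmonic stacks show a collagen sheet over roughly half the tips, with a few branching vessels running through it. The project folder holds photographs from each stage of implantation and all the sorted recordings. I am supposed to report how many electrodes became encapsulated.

My first impulse is to mask the vessels and count the remaining collagen as scar. But normal pia gives this signal too, and it could have peeled off with the device. Masking would leave that membrane in my count while discarding my best clue to its origin.

So I will trace the vessels as seen facing the tips, mirror the tracing, and lay it over the photograph of bare cortex, positioning the grid from the picture of the seated array. If the same branches were there before insertion, that tissue includes original pia. This test has little validation, so I should confirm that shifted and rotated placements fit worse.

Next I need recordings from the matched electrodes. Large spikes that persist into the last sessions would support tips in cortex, covered only at removal. Early spikes alone would allow gradual lifting, and consistently poor signals would leave penetration uncertain.

I will label coverage pial, probably fibrotic, or unresolved, omit pia from the fibrosis count, and give totals with and without unresolved sites. Some scar could still coexist with pia.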